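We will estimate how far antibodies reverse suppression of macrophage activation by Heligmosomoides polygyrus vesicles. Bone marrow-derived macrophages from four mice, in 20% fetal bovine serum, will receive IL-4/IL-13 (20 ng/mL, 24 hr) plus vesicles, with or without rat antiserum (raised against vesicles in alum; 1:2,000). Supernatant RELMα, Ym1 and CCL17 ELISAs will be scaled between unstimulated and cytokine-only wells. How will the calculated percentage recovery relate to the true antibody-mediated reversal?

Let's start with what else we add along with the antibodies. Rat serum contains cytokines, lipids and immunoglobulin that could shift macrophage activation on their own. At 1:2,000, though, it makes up 0.05% of the medium, against 400 times as much fetal bovine serum. A rat cytokine at a generous 1 ng/mL would arrive at 0.5 pg/mL, beside our 20 ng/mL stimulus. Rat RELMα, Ym1 or CCL17 would be diluted just as heavily, and any alum stays essentially in the rat. To distort recovery, these contributions would have to rival the vesicle effect, which is very unlikely.

We might also wonder about Fc receptors. We are adding roughly 5 μg/mL of total rat IgG, mostly monomeric, which should do little to these strongly induced markers. Antibody-coated vesicles can engage Fc receptors and be routed differently, but if that relieves suppression, it belongs to the antibody-mediated reversal we want to measure. We just couldn't attribute it specifically to blocked entry. Matched naive rat serum and antiserum without vesicles would be easy confirmations, and we would expect little effect from either.

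So the calculated recovery should track the true reversal reasonably closely, with no substantial bias expected from the antiserum. For each mouse and marker, we set unstimulated wells to 0 and cytokine-only wells to 100, then express the rescue as a fraction of the suppression. If vesicles give 40 and vesicles plus antiserum give 85, we have recovered 45 of the 60 points lost, or 75% reversal at this dilution.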